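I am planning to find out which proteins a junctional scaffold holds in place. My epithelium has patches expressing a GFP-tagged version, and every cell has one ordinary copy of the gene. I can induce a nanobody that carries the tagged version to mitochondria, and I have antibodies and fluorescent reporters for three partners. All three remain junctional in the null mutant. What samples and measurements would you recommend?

The usual approach is to predict from genetics that the ordinary copy will rescue and that removal will at worst resemble the null. That can underestimate the effect, because abrupt extraction can disrupt complexes even with untagged scaffold present, freeing partners that stay put in mutants.

Make induction as fast as the tissue tolerates, both with the ordinary copy and in a null background. Collect immediately and every hour, since release may be over by the second sample. Stain to locate the untagged scaffold too.

For each partner, read cytoplasmic intensity in a constant, membrane-free circle, stepping outward one cell at a time on every side of a patch. Release can spread in one direction into untargeted cells. Average per specimen and normalize to cells beyond the spread.

Photobleach partners that look undisturbed, and calculate stable amount as prebleach intensity × (1 − normalized recovery plateau).

Add uninduced, induction-only and target-free controls, check partner totals and junction integrity, and repeat with a protease. Evidence for dominance covers one scaffold in one tissue, so test two ordinary copies as well.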